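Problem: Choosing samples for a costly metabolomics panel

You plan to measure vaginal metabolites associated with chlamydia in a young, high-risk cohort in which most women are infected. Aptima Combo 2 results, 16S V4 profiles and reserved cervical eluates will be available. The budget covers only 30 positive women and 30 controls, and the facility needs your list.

Solution: Settle control status before choosing. In such cohorts, chlamydial 16S reads can identify DNA-positive women whom Aptima called negative, an observation based on few cases. Selecting by clinical result alone risks spending control slots on them.

Search the unfiltered profiles of test-negative candidates for Chlamydia trachomatis. Where it appears, extract the reserved eluate and perform chlamydial 16S rDNA qPCR in three replicates. Sequencing cross-talk cannot explain a positive there. Shift confirmed candidates to the positive pool, keep the others negative with a note, and then draw your 30 from each.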